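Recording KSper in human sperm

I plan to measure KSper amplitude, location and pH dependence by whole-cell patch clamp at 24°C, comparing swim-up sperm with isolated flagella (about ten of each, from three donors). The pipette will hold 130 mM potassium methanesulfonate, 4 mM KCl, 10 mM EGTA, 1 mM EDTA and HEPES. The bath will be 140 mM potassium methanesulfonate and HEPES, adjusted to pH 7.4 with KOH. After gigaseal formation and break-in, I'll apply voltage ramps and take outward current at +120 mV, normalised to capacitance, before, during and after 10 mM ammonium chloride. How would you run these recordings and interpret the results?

Your bath contains no added calcium or magnesium, which matters because external divalent ions normally restrict monovalent flow through CatSper. Without them, CatSper conducts potassium, and trace calcium cannot be relied on to block it at +120 mV. This current can rival or exceed KSper. CatSper is also flagellar and strongly activated by alkalinisation, so it could mimic both the location and the ammonium chloride response you are testing. Human KSper, carried mainly by Slo3, is only modestly pH sensitive. Neither capacitance normalisation nor washout would separate the two.

As written, the recordings would measure KSper plus CatSper and probably exaggerate KSper's amplitude and pH dependence. I would add about 1–2 mM calcium to every bath solution, keep the pipette chelators, and check in separate caesium-based recordings that little CatSper current remains at +120 mV. Then repeat the ramps before, during and after ammonium chloride, comparing sperm and flagella within each donor. Attribute amplitude, location and pH response to KSper only from the current that persists with CatSper suppressed.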